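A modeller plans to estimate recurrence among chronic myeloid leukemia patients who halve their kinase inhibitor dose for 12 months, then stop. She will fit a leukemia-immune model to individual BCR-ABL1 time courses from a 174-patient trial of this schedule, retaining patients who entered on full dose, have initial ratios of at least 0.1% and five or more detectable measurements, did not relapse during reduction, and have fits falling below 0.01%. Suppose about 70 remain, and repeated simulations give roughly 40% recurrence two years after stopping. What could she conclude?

She could conclude that the model predicts roughly 40% recurrence among patients who meet her criteria and get through dose reduction without relapsing. She could not present that as the rate for everyone who starts this schedule.

Losing about 60% of the trial would mainly cost precision if the exclusions were unrelated to outcome, but several of these depend on how the disease behaved. Requiring five detectable measurements tends to remove patients whose BCR-ABL1 quickly became undetectable. Such deep responders are generally more likely to stay in remission, so losing them pushes the estimate up. Requiring fits below 0.01% removes shallow responders, which pushes it down.

Excluding relapses during reduction also lowers it, because these are failures of the very schedule being assessed. For illustration, if 10% relapsed during reduction and 40% of the remainder did so after stopping, total recurrence would be 46%.

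These opposing biases cannot be assumed to cancel. Repeating the simulations reduces simulation noise, but it does not restore the missing kinds of patient. With about 70 people, sampling uncertainty is also roughly 11 percentage points either way at 95% confidence.

She should compare observed recurrence in retained and excluded patients, and check the model against the retained patients' actual outcomes. For the overall rate, she should use the observed outcomes of all 174, counting relapses from the start of dose reduction.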